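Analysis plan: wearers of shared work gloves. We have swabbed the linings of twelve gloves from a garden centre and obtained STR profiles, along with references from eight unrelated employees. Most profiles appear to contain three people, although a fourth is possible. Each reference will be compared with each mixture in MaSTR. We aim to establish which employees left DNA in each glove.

We will report the Overall likelihood ratio (LR), despite its "sub-sub-source" label, because it addresses whether someone contributed at all. It multiplies locus LRs within each contributor position, then averages those products. The Simple ("sub-source") LR ignores position and runs higher. If we assume one wearer too many, it can be expected to exceed 1 for non-contributors, whose Overall LRs should stay below or near 1. We will run both counts and disclose changed conclusions. Because supporting evidence is limited, we will first confirm our version's definitions and test deliberately overcounted known mixtures.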